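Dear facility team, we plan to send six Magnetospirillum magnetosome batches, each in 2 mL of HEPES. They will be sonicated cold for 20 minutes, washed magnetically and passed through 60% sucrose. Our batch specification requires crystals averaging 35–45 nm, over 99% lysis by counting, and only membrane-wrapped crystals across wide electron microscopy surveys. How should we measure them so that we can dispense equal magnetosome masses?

The natural choice is total iron. Like any bulk measurement, it runs high for one constituent when others feed the same signal. For magnetosomes, the likely contributor is unlysed cells, which can persist through magnets and sucrose while holding only about 25–45% of their iron as magnetite. At 90% lysis, the estimated excess can reach 25–45%, so a poorly opened batch can appear the most plentiful.

Your specification, however, means that lysis is nearly complete and the product is free of cells. Under those conditions iron is a reasonable measure of magnetosome mass. Send a well-mixed aliquot of each batch. We will digest it in acid and measure iron against standards, and you can dilute all six to the same concentration.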